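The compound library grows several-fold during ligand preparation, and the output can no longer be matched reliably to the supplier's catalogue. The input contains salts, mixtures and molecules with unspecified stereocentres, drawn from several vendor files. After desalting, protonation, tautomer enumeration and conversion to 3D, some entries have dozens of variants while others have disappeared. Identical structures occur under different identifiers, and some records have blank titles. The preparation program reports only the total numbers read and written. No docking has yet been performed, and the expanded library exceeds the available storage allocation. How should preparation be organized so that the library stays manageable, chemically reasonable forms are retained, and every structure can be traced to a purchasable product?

Restart from the vendor files and register compounds before enumerating anything. Give every record an internal ID linked to its vendor, catalogue number, source file, record position and original structure. Blank titles can often be recovered from SD fields.

Standardize in 2D, stripping salts against an explicit list and setting true mixtures aside. Deduplicate on canonical isomeric SMILES after neutralization and tautomer standardization, keeping a table linking each parent to all its products. Apply property and reactivity filters now.

Enumerate at pH 7.4 ± 1, keeping up to about four protonation and tautomer states. Preserve specified stereocentres, expand at most two undefined ones, and defer compounds with more. Aim for two or three variants per parent on average, each titled with its parent ID and a suffix. Remember that an enumerated isomer will usually arrive as part of a mixture.

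Generate one conformer per variant, unless your docking program needs more, and write compressed chunks. If storage remains tight, keep SMILES and build 3D structures as you dock.

Compare input and output IDs at every stage, since totals hide losses, and rerun missing records individually to find the cause. Pilot 5,000 records, including known ligands, to check chemistry, traceability and projected storage.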